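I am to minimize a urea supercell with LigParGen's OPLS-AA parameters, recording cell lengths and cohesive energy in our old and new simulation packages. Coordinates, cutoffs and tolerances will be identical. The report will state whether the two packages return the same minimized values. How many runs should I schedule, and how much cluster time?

These are static quantities, of the sort often accepted as evidence that something will work under harsher conditions. That flatters a model whenever the harsher conditions are what break it. LigParGen urea is such a model. It is effectively a different force field from tabulated OPLS-AA, and its crystal turns into a dense amorphous solid at room temperature, probably through excessive charges, despite a respectable minimized cell and cohesive energy.

To be misled, though, I would have to infer something beyond the minimization. Here the minimized values are the whole outcome, and two correct programs should agree on them however unrealistic the model is.

I'll book one short slot, minimize the supercell and an isolated molecule once in each package, and tabulate the differences.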